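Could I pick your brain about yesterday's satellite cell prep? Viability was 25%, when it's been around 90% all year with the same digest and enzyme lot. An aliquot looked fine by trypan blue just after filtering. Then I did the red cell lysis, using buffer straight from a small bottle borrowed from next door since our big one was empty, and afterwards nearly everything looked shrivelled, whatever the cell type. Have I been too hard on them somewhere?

I doubt you were too rough. My bet is that the borrowed bottle was 10X lysis concentrate. It's commonly sold in small bottles, and used neat it is hypertonic enough to shrivel and kill every cell type. Your healthy aliquot after filtering largely clears the digest.

Check the label or ask next door. If it is 10X, dilute one part with nine parts sterile water, since PBS would leave it too salty. If it says 1X, it may have been made up wrongly, or be a lyse-and-fix solution meant for cytometry, so look for formaldehyde in the ingredients. Overlong lysis can also cost viability, but fits the shrivelling less well.

If the label doesn't settle it, split some spare cells or splenocytes between the borrowed buffer neat, the same diluted tenfold, and PBS. Give them your usual exposure, wash and check with trypan blue. Damage only in the neat tube implicates the bottle, and if the diluted buffer still clears red cells, it was concentrate.

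For the next prep, keep your digest unchanged and use fresh 1X for one to two minutes, then quench with about ten volumes of cold medium containing serum. If you're sorting, you can skip lysis and exclude red cells with Ter119. I wouldn't use yesterday's survivors for experiments, as they're a stressed, selected population.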